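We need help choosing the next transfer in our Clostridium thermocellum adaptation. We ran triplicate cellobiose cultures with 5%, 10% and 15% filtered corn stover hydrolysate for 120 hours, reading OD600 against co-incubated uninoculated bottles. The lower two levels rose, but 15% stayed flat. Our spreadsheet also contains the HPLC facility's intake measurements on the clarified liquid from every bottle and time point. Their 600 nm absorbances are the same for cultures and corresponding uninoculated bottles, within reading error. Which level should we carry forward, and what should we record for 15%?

Carry the 10% cultures forward, and use your OD600 values as they stand.

With a tinted hydrolysate, a flat trace is doubtful if the cells lighten the liquid. C. thermocellum can do this to poplar hydrolysate, even to the point of giving negative readings, and an uninoculated bottle does not fade along with the culture. Modest growth can then disappear unless you subtract the culture's own supernatant or measure biomass another way.

The facility's measurements rule that out for this run. The clarified culture liquid matched the uninoculated liquid at every sampling, so your blanks already subtracted the right background.

Proceed in the normal way:

1. Calculate each culture's change in blanked OD600 from time zero.
2. Score increases larger than the variation among triplicates as growth.
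3. Transfer an actively growing 10% culture into fresh 10% medium, and try an intermediate level such as 12.5% beside it.
4. Record 15% as "no detectable growth within 120 hours."

Keep the duration in that record, because inhibited cultures sometimes begin growing after a longer lag than you have observed.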